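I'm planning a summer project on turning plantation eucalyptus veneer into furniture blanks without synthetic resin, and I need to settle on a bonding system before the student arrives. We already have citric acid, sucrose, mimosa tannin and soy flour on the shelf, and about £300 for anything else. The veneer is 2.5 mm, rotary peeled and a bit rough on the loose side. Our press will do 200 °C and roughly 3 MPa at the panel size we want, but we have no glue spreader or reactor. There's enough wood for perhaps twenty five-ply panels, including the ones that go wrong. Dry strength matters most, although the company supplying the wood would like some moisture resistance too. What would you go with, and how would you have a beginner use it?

I'd use the mimosa tannin with hexamine as hardener and a little soy flour as filler. It mixes in a beaker, gives good dry strength and useful moisture resistance, and has enough body for rough veneer, where citric acid alone bonds poorly. Hexamine is a synthetic formaldehyde derivative, though emissions are very low, so check that the company accepts it. Buy that, sodium hydroxide, pH strips and a rubber roller, all well within budget.

For a starting batch, stir 100 g of tannin into 120 g of warm water, cool it, and bring it to pH 9 to 10 with 30% sodium hydroxide, wearing gloves and goggles. Just before use, add 6 g of hexamine dissolved in 14 g of water, then about 10 g of soy flour, until it resembles thick paint.

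Have the student lightly sand the veneer, since eucalyptus can wet poorly, and dry it to 6 to 8% moisture. Roll on about 200 g/m² per glue line, weighing each sheet, and leave it for 15 minutes before stacking. Press at 150 to 160 °C and 1.5 MPa for 15 minutes with extraction running, then release over two minutes to avoid blisters. Condition for a week before testing.

Cut two panels' worth of veneer into small trial pieces first, and split them with a chisel, both dry and after a 24 hour soak. You want plenty of torn wood. Bare joints call for more or thicker glue, while blisters call for longer drying before stacking. Then make three full panels at each of three spread rates, keeping the rest for mistakes and repeats.

If hexamine is unacceptable, use soy flour paste at about 30% solids with 10% tannin on flour weight, pressed at 140 °C, and expect good dry strength but weaker wet bonds. Three parts sucrose to one of citric acid resists water better, but needs well sanded, predried sheets and 190 to 200 °C, which darkens the wood.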